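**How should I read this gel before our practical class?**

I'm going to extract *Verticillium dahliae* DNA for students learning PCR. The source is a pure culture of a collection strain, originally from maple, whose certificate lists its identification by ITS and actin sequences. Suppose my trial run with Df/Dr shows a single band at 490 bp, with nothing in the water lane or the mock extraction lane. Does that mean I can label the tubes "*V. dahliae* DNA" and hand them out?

**Best answer:** Yes, that result would mean your preparation is ready.

The time to be wary of this band is when you are using it to name an unknown culture, such as one newly grown from a wilted branch. *Gibellulopsis nigrescens* can resemble *V. dahliae* and yield a Df/Dr product of the same size, so the microscope and the gel can agree on a wrong name. The evidence comes from a single laboratory, and the reason has not been established. For that kind of work, you would run a *G. nigrescens* control and confirm important names with an ITS reference tree.

Your certificate shows that the naming has already been done by sequencing, and your culture is pure. You are only asking whether the extraction gave DNA that amplifies. A band of the expected size says it did, while the empty water and mock extraction lanes show no sign of product coming from your reagents or handling.

You need no extra control species or sequencing for this. Write the species and strain number on the tubes and hand them out.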